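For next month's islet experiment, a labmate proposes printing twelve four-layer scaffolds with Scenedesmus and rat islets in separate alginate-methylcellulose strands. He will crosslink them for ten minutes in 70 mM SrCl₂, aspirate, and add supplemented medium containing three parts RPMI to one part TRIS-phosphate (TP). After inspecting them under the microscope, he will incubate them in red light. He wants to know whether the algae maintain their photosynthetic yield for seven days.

The weak point is the change from strontium directly to co-culture medium. After that transfer the algae do not grow, and their yield falls below detection within four days. His microscope check will miss it because newly printed scaffolds look normal. The TP already in the blend does not prevent it either.

The scaffolds need five minutes submerged in undiluted TP immediately after he aspirates the crosslinker. This prevents the failure, although the mechanism remains unknown. Cutting it to half a minute leaves roughly a fifth of normal yield, and plain buffer is an unproven replacement.

Day-to-day experience indicates that islets tolerate the soak but are harmed by ammonium chloride, so his TP should contain 0.75 g/L sodium nitrate instead. It also favours spacing the strands apart, since contact with islets harms the algae.

He should keep scaffolds with low early readings, as yield can take four to seven days to recover. I would approve the plan with the timed TP soak inserted before the co-culture medium.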